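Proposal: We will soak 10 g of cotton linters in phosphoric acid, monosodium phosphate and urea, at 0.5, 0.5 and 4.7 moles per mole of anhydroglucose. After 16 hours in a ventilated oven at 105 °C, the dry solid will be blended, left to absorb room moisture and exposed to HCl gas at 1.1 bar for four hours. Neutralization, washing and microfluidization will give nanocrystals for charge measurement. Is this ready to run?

Review: The only wash comes at the end, so the oven alone decides what enters the gas reactor. When heating must both evaporate a solvent and decompose an additive, the first job can finish long before the second. A dry product may then pass much of that additive to the next reaction.

Here water leaves early, but urea breaks down slowly below its melting point, and 16 hours probably leaves more than half of it. The applicants stand to lose the batch. Incompletely cured, unwashed cellulose blackens almost instantly in HCl gas at room temperature, however white it looks, and washing cannot restore it. Urea or its breakdown products are probably responsible.

Please allow about 72 hours in the oven. Record the initial dry solids, excluding water of hydration, and weigh periodically. Continue past the linear decline until the mass nearly levels off, at about half those solids. Then expose a small portion to HCl, and cure the remainder longer if it blackens.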